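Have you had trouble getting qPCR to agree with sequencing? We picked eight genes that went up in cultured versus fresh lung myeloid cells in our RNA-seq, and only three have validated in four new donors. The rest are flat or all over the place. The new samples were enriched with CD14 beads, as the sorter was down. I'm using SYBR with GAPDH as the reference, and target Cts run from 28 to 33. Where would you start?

I'd start with the switch to beads, because you're probably comparing different cells. CD14 beads favour monocytes, can under-recover CD14-low alveolar macrophages, and carry over contaminants that vary by donor. GAPDH is a close second.

1. Check the population. Stain a bead-enriched sample with your sort panel, fresh and after culture. If it differs much from your sorted cells, validate on sorted material.
2. Look up GAPDH in your RNA-seq. It often rises in culture as cells become more glycolytic, which would flatten real increases. Normalise to two or three genes that are stable in your data, with TBP, HPRT1 and RPLP0 as candidates.
3. Check the assays. SYBR gets noisy above about 30 cycles, so look for single melt peaks, clean no-RT and water controls, triplicates within half a cycle, and 90 to 110% efficiency. Use more cDNA or probes for the weakest targets.

The quickest way to separate these is to run leftover sequenced RNA beside the new samples, with the extra references. If only the original RNA validates, suspect the prep or donor variation. If changing the reference rescues both, it was GAPDH. If neither validates, check the primers against the expressed transcripts, and whether one donor drove the original hits.

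If the sorter stays down, cryopreserve digests and sort later, bearing in mind that freezing can also shift the population.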